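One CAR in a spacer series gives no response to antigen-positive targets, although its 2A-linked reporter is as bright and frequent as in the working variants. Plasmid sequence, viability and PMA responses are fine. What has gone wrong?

Most likely there is little CAR on the surface, because it either fails to accumulate or is trapped inside. The 2A reporter shows that the cassette is translated, but the two proteins have separate fates, so it can be bright while the CAR is nearly absent. An awkward domain boundary or unpaired cysteine can also leave the receptor stuck in the ER. Next most likely is a surface CAR with the wrong geometry: a short spacer may not reach a membrane-proximal epitope, while a long one can hold the cells too far apart. Less often, the spacer distorts the scFv, or the vector is spliced or recombined during packaging despite a correct plasmid.

Stain live cells with labeled antigen and, separately, an antibody against the scFv, linker or tag, alongside a working variant and untransduced cells. Avoid detecting the spacer itself, since it differs between constructs. Repeat the antibody stain after permeabilization, gating on reporter-positive cells. If you cannot stain the binder, start with the blot below.

If the CAR is only intracellular, rebuild the junctions at natural domain boundaries, check the cysteines, or substitute a proven CD8 alpha, CD28 or IgG4-derived spacer of similar length. If it reaches the surface but cannot bind soluble antigen, try a short flexible linker after the scFv or a different hinge.

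If it binds soluble antigen normally, compare plate-bound antigen (coated at about 1 to 5 µg/mL) with target cells, reading CD69 or interferon gamma overnight. A response only to the plate points to geometry, so move toward the lengths that work. No response to either suggests a signaling defect. For an Fc-containing spacer, also check unstimulated cells for tonic activation and exhaustion.

If the CAR is undetectable or cannot signal, run a reducing blot for the CD3 zeta cytoplasmic tail and sequence a PCR product spanning the integrated cassette. These can reveal degradation, an uncleaved 2A fusion or a deletion, the last usually fixed by recoding repeats or splice sites. A faint or missing CAR band with normal endogenous zeta near 16 kDa means an expression failure. If the sequence is intact, try that CAR without the reporter cassette, which may restore expression. If it does, compare all variants in that format.

If you only need a lead construct, do the surface stain and move on with the working variants. Just don't count this as a spacer length effect unless surface expression is comparable, even with reporter-positive cells matched.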